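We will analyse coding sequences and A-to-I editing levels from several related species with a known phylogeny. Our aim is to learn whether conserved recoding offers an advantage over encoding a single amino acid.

Restorative sites will stay in, since ancestral G demonstrates only past tolerance. Calling ancestral editing without the tested descendant, we will count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). If editability lacks value, at most NA = S × Nw/Sw prefer A, implying at least NA × RN + (N − NA) × RS substitutions, where RN and RS are background nonsynonymous and synonymous A-to-G rates. A significant shortfall against simulations will support adaptation collectively. Because published findings conflict, we will separately vary species sampling and the ancestral calling rule.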